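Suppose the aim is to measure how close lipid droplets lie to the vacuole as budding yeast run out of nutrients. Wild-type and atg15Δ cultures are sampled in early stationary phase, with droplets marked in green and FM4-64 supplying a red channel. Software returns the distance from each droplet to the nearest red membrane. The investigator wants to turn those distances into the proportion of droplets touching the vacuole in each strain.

The dye starts in the plasma membrane and passes through endosomes before arriving. At chase time t, total red signal is therefore R = P(t) + E(t) + V(t), the sum of surface, endosomal and vacuolar contributions. The nearest red membrane can be assumed vacuolar only when P and E are small.

How soon that happens depends on transport speed. Half an hour serves for log-phase cells, but early stationary wild type warrants around 3 hours. In atg15Δ, as in pep4Δ, transport is slower again, and P and E often remain substantial then. Equal t consequently gives unequal V/R, and droplets beside endosomes or the cell surface become false contacts.

It follows that t must be chosen per strain. It cannot be calculated, as the evidence is sparse and supplies no rates. Instead, test 3, 4 and 5 hours, tally cells with rims and cells with stray signal, and select the first time at which rims consistently match transmitted light. Offset the pulses to equalize culture age at imaging, adding wild type at the longer time. If no time suffices, outline vacuoles independently and state the incompletely labelled fraction.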